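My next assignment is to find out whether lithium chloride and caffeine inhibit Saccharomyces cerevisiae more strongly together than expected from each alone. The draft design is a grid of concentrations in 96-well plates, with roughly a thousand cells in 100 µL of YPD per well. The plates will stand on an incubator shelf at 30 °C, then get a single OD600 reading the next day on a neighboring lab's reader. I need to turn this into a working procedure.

What stands out is that so few cells will be growing in wells that nobody shakes. In static YPD plates, sparse S. cerevisiae forms islands of growth, and identical wells give unequal OD curves, whereas denser cells make a lawn and repeat very well. My single reading is one point on such a curve, so an erratic well could pass for a chemical interaction. A counting error of about 3% offers no assurance against that.

I'll move to an OD600 of about 0.01 and double the volume to 200 µL, since small volumes add clumping and variability of their own. Because the reader and the end-point format are new to me, I'll check the conditions first.

1. I'll read a log-phase culture in the cuvette spectrophotometer and prepare densities of 0.005, 0.01 and 0.02, each in at least four 200 µL wells.
2. I'll follow this pilot on the borrowed reader every 30 minutes, unshaken, and examine the well bottoms after a day.
3. I'll keep the lowest density with both a lawn and matching curves, and choose a reading time before the untreated wells level off.
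4. For the grid, I'll put 100 µL of YPD containing both chemicals at twice their final concentrations in each well, including single-chemical and untreated controls.
5. I'll add 100 µL of cells at twice the selected density, mix with three to six gentle strokes, and incubate replicate plates until the chosen time.

Could I keep the thin inoculum and just resuspend at the end? That might work if uneven placement is the whole problem, but the wells may truly differ in biomass. I would have to read them before and immediately after resuspension and see the replicates come together before trusting it. Nothing in this job requires so few cells, so I'm rewriting the draft around 0.01 in 200 µL.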